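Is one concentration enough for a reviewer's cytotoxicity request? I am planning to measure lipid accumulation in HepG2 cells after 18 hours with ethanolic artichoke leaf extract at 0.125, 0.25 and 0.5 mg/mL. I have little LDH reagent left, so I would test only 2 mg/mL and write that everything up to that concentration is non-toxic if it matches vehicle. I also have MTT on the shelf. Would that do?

Best answer: No, a pass at 2 mg/mL would not establish that claim. With an ethanolic plant extract, leakage can peak at intermediate concentrations and return to baseline higher up. That has not been established for artichoke on liver cells, but it is reason enough to spend your reagent on the doses you will publish. MTT is no substitute, as it can stay high in leaking cultures.

Halve repeatedly from 2 to about 0.03 mg/mL and treat for the full 18 hours. Keep ethanol equal, use phenol red-free medium, and include untreated, vehicle and fully lysed wells. Subtract vehicle from both the treated and lysed readings, divide the first difference by the second, and multiply by 100.

Reserve some reagent for a fixed amount of lysate mixed with each dilution or vehicle. If extract depresses that reading, use dye exclusion. Also estimate precipitation by comparing cell-free absorbance at 370 nm before and after a slow 4-minute spin.

Set a 10% release limit and scan from the weakest dose upward. Report lipid results only for tested doses preceding the first failure, together with leakage from those wells.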